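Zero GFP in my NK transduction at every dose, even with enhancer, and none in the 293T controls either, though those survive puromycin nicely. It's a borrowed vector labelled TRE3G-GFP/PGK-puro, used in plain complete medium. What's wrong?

You're almost certainly missing doxycycline, and possibly the transactivator too. TRE3G is an inducible promoter that stays off unless the Tet-On 3G protein (an rtTA) and doxycycline are both present. PGK drives puromycin resistance independently, so your 293Ts can be transduced and resistant without turning green.

Ask the lender for the full map, because the label lists no transactivator and many systems supply it on a second vector. Meanwhile, split your selected 293Ts into three wells: untreated, doxycycline at 1 µg/mL, and doxycycline plus a transfected Tet-On 3G plasmid. Read GFP by flow at 24 to 48 hours.

- If doxycycline alone works, the vector carries its own transactivator. Induce your NK cells with 100 to 1,000 ng/mL, replenishing every 48 hours.
- If only the transfected well turns green, your NK cells will need a transactivator vector as well. Choose one with a different marker, or move to an all-in-one construct, since double transduction of NK cells is inefficient.
- If neither works, try fresh doxycycline and sequence the whole plasmid, as borrowed vectors are sometimes mislabelled. Also confirm that your puromycin dose kills untransduced 293Ts.

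If you don't need inducible expression, the simplest fix is a vector with GFP under a constitutive promoter such as EF1α or SFFV.

The blank result tells you nothing yet about how well your NK transduction worked, so keep those cells if you still have them, and include a constitutive GFP control next time. If that control is bright in 293Ts but poor in NK cells, look at the envelope. VSV-G enters primary NK cells poorly, and baboon envelope on cells activated for several days with IL-2 and IL-15 usually does much better.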